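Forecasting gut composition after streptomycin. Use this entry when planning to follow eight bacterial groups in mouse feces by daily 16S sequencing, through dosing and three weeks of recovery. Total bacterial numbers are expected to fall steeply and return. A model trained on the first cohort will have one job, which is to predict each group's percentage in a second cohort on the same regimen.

1. Write down which outputs will be used. When total load swings widely, growth rates from a log-ratio Lotka-Volterra fit can bear no relation to those fitted to absolute abundances, though the evidence for this is narrow. That matters when someone interprets those coefficients. Here only predicted percentages will be used.
2. Choose a reference group that is always present and whose log relative abundance changes least. Every ratio needs it as a denominator.
3. Compute ln(group proportion/reference proportion) for each other group. Model its rate of change as a growth term, plus a weighted sum of the proportions, plus a streptomycin term. Fit by ridge regression to restrain poorly determined coefficients.
4. Run the model forward from each new mouse's starting composition. Exponentiate the log-ratios, give the reference a value of 1, and rescale to sum to 100, since percentages are the required output.

In small mouse gut models, this approach predicts composition better than the absolute model, even with changing load. Go ahead with the usual fit on sequencing data alone.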